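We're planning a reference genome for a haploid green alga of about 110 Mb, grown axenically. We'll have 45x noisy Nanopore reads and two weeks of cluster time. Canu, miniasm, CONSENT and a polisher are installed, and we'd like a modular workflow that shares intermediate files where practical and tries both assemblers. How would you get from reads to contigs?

Bacterial sequence is the familiar nuisance in algal projects, but an axenic culture should spare you that. The part to think about is the sharing of intermediates. Two modules can agree on a file format while disagreeing about how clean its contents must be, and a program deprived of its own preparation step may run to completion while discarding much of the data.

The tempting file to share would be a single set of CONSENT-corrected reads. If Canu handled those poorly, you'd get a short, broken assembly and might decide that your alga is unusually difficult.

That is a real hazard with noisy PacBio reads at around your genome size. Substituting CONSENT for Canu's correction can leave NGA50 13 to 30 times smaller and, on real reads, a third of the sequence missing, even where miniasm performs well. Residual errors meeting stricter filters are the probable reason. I can't say that Nanopore reads behave alike, but I wouldn't build on the assumption that they don't.

Branch the workflow at the raw reads. Send one copy through the whole of Canu, one through miniasm and then the polisher, and one through CONSENT and then miniasm. You need both miniasm branches because correction can either help it or fragment it. Compare contiguity and base accuracy, and see how close total length and length in contigs over 50 kb come to 110 Mb. If time remains, CONSENT followed by Canu would show whether sharing is harmless for your reads. Make the choice on the full algal data, as small or simulated test sets can hide damage and pick the wrong winner.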